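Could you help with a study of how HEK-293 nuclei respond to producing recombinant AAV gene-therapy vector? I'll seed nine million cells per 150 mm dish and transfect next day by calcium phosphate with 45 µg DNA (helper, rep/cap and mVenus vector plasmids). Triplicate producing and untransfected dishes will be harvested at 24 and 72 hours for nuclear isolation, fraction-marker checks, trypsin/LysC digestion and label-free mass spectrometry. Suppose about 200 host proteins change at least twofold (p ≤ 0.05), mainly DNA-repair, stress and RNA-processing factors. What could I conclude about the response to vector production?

Let's list what separates our two sets of dishes. One makes vector, but it also receives calcium phosphate precipitate, takes up part of 45 µg of plasmid and expresses mVenus. The other experiences none of this, so our comparison measures all of it together.

Could transfection alone give twofold changes in these proteins? Quite plausibly. Precipitate stresses cells, incoming DNA engages DNA-binding and repair factors, and heavy transgene expression draws on RNA-processing machinery. Rep, adenoviral helper proteins and replicating AAV genomes affect those same pathways, so some hits are probably real production responses, but their functions won't tell us which. Fraction markers check our nuclear preparation without separating these causes.

We also have a growth difference. Starting from nine million cells, untransfected dishes will probably be confluent by the 72-hour harvest, while transfected ones may lag. That can shift replication and repair proteins appreciably, adding to the confounding at the later time.

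So we can conclude that these roughly 200 proteins are candidate responses to transfection and vector production combined. A substantial share may well change without any vector being made, and we can't estimate that share from this design. We should add dishes given the same precipitate and 45 µg of DNA, using the mVenus plasmid plus filler, with matching medium changes and harvest times, and track cell density. Comparing producers against those identifies responses to the production machinery. A further arm with helper and vector plasmids, but filler replacing rep/cap, would separate helper effects from those requiring Rep, capsids and vector replication.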